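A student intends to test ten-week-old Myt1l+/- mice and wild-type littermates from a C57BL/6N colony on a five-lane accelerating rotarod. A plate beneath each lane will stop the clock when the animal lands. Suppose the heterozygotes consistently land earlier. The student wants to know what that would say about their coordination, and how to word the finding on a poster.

**1. Would earlier falls establish poor coordination?**

No, they would show only reduced rotarod performance. These mice fall sooner without detectably differing in when they first cling through a full turn.

**2. Should the clock stop at that turn instead?**

No. The gap opens mainly afterward, so the student would miss it.

**3. What should the student do?**

Run to a fall or 300 seconds, recording first-turn time, final time and rotation count. Report where the genotypes separate, and check weight, grip and beam walking before offering a reason.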